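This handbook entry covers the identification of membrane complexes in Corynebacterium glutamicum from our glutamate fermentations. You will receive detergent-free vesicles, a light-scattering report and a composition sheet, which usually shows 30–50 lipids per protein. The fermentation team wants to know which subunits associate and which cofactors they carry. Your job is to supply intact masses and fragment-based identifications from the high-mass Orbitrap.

These spectra arise when electrosprayed vesicles break apart in the source, freeing complexes for isolation and fragmentation. Extra charge assists that release.

1. Confirm diameters of 100–200 nm, because aggregates block emitters.
2. Wash on a 100 kDa filter to remove salts.
3. Make the sample 300 μg/mL protein in 500 mM ammonium acetate **with 5% (v/v) glycerol, and do not wash the glycerol out**. It supercharges gently and stabilizes these crowded, aggregation-prone membranes.
4. Leave out the strong superchargers used for synthetic liposomes. Those particles hold roughly twenty times more lipid per protein, so you should not need that strength.
5. Spray from uncoated 4–5 μm tips at 1.2–1.5 kV. Keep apertures consistent, because droplet size affects charging.
6. Begin near −160 V desolvation and 300 °C, with 5 V in the collision cell, so surveys reflect release in the source.
7. Compare complex counts and spray lifetime against a glycerol-free aliquot at identical settings, because 5% has not been optimized.
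8. Average about 2,000 microscans of combined electron-capture and collisional fragmentation per complex, because fragment signals are weak.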